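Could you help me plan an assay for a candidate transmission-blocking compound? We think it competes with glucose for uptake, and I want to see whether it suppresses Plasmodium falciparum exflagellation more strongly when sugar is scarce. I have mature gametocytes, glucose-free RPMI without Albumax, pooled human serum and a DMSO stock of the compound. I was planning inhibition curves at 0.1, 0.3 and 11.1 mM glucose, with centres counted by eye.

Most people would fix the glucose levels by going serum-free, but that makes exflagellation inconsistent even at high glucose, so a poor run can resemble inhibition. Routine 10% serum is no better here, as its roughly 500 µM glucose would push both low settings past saturation.

First, add 20 µL of human serum per 20 mL of buffered medium, and make every wash and activation solution from this. That is 0.1%, worth about 5 µM glucose beside a half-maximal requirement of around 100 µM.

Next, validate it without compound in three or more cultures, since it is established for only one strain. High glucose should match a control with glucose and 10% serum, and zero added glucose should yield no centres. Otherwise, titrate your serum until both hold.

Then wash three times, briefly, at 37°C, keeping compound exposure short and equal. Trigger with 100 µM xanthurenic acid at room temperature and count at 20 minutes. Compare each curve with its own DMSO control, expecting about half the maximum at 0.1 mM. Hold serum constant, since its proteins may bind your compound.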